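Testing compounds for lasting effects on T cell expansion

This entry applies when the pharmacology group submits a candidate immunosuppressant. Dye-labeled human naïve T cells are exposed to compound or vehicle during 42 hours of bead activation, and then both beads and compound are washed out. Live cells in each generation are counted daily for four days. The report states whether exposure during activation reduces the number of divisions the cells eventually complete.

1. Replate with 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab, because compounds may alter IL-2 secretion.
2. Add 31.6 U/mL IL-2 to those same wells, because blockade alone leaves too few survivors for dependable late readings. While CD25 is blocked, this amount maintains viability without driving further division, although it surpasses the antibodies' neutralizing capacity.
3. Keep antibody-only wells for each compound, because weakened activation requires revalidation. Supplemented wells should retain more cells at the same mean division number wherever both can be measured. Reduce the supplement if they divide more.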